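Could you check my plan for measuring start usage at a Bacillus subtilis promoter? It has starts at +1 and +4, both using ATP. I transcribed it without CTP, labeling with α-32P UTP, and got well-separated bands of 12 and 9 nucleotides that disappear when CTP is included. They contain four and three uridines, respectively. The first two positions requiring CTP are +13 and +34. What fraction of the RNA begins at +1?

You can assign these bands by length. Trouble arises when polymerase from a downstream start slips past the missing nucleotide and halts at the next stop, making RNA exactly as long as the upstream product. Your second stop is at +34, so that RNA would be 34 − 4 = 30 nucleotides long, far from your 12-nucleotide band. You therefore need no 5′-end labeling.

Subtract background, then divide the 12-nucleotide signal by four and the 9-nucleotide signal by three. The first value divided by their sum estimates the fraction beginning at +1.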